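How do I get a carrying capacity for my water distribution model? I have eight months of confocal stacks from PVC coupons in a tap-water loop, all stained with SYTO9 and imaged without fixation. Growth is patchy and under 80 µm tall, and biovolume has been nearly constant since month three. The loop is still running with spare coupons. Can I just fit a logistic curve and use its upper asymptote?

Verify the plateau first. Even thin, patchy biofilms can contain clusters that stain only at the surface, so your asymptote could be severalfold too low. Look for dark cores in XZ and YZ views of each month's biggest clusters. Then split your spare coupons over several dates, imaging one half and measuring cell counts and intracellular ATP on the other. Dark cores could be real cavities, so you need this comparison. If counts and ATP keep rising, model those instead, and accept that you have not yet observed the carrying capacity.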